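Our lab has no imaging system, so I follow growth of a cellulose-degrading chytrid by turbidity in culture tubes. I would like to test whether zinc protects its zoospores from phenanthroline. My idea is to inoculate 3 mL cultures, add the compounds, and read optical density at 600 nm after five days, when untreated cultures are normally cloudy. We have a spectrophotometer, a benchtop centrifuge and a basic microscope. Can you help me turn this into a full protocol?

The most important addition is a second reading after a spell in fresh medium. Spores that zinc has kept alive but arrested contribute almost no turbidity, just like dead ones, so your single reading could hide real protection.

1. Prepare duplicate tubes of solvent alone, metal alone, chelator alone and both together for each of three or more independent harvests. Add the metal at inoculation, and make matching cell-free blanks.
2. Cross 4, 20 and 100 µM phenanthroline with 100 µM ZnCl₂, using less zinc if its own control grows poorly. Examine specificity with 20 mM MgCl₂ and, separately, 20 mM CaCl₂.
3. Resuspend and read on day 5. Keep even the clear tubes.
4. Spin every tube gently, remove the liquid, and add 3 mL of medium free of chelator and supplemental metal. Treat chelator-only tubes identically, because they may recover unaided. Pellets may be invisible, so check microscopically that you retained spores.
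5. Read again on day 9, allowing longer if growth is slow. Look for sporangia, since precipitate also scatters light.
6. At each reading, subtract the blank-corrected density of chelator-only tubes from that of combined tubes. Fit a mixed model with metal, chelator, time and all interactions, nesting tubes within harvests as random effects, and adjust for multiple comparisons. A beta model suits area fractions, but for optical density start with a linear one and inspect its residuals.

An early difference shows that zinc permits growth in the chelator. A difference confined to day 9 shows that it preserves recovery. If both groups rebound equally, raise the chelator dose. If neither does, lower it or shorten the treatment.

These doses and times rest on little evidence, so pilot them with your organism. Protection may be incomplete or absent, and it would not demonstrate a metalloprotease target, because zinc can tie up phenanthroline directly.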